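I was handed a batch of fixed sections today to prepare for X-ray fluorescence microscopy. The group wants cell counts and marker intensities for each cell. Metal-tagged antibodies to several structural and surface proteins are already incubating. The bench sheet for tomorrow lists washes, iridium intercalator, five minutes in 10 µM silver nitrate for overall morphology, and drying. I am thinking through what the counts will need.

Silver follows iridium on the same section, and that worries me. Even this dilute, it can produce deposits holding both elements, which I might count as nuclei. Ignoring silver during analysis would not rescue the counts, because the misplaced iridium would really be there.

I will cross out the silver step. For morphology, I will stretch each good structural or surface channel so that its 0.5th percentile becomes zero and its 99.5th becomes one, clip anything outside that range, and average the channels. That gives me an outline to pair with the nuclei.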